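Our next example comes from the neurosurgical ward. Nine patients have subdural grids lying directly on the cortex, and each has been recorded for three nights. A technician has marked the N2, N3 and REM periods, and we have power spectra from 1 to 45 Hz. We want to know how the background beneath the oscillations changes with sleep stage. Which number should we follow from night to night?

Follow the frequency where the spectrum bends. Alongside the peaks, fit log10 P(f) = b − log10(k + f^χ), and make the knee frequency, k^(1/χ), your primary outcome. Expect it to be much lower in N3, while χ stays nearly the same across N2, N3 and REM.

You may remember that broadband lines are steepest in N3, and 30–45 Hz lines often in REM. Neither ranking predicts χ, because moving the bend tilts a fitted line all by itself. This evidence is exploratory and applies only inside the skull, so plot both parameters for your own patients.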